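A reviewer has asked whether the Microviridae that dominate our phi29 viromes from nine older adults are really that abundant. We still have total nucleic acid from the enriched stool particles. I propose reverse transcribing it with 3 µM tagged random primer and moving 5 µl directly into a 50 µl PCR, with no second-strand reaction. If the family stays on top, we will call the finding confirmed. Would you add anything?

I would change the control, because Microviridae can dominate your proposed libraries just as heavily even if their share is inflated. Reverse transcriptase copies single-stranded DNA, and carried-over primer, here up to 3 µM × 5/50 = 0.3 µM, plausibly adds the second tag during PCR. Both preparations may thus share a bias.

Instead, quantify your leading Microviridae and several double-stranded phages by qPCR on unamplified extract. Compare their copy ratios with length-normalized read ratios for each donor. Findings vary between labs, so let that measurement decide your reply.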